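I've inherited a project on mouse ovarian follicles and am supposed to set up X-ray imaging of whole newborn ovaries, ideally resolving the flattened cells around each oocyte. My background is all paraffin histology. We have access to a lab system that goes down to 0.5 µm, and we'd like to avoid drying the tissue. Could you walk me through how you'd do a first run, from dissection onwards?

I'd stain with phosphotungstic acid (PTA) and scan in cocoa butter, which supports the tissue, keeps it moist and gives a smooth background. Expect to see oocytes and possibly flattened granulosa nuclei, but probably not their thin cytoplasm, since 0.5 µm voxels usually resolve about 1 to 2 µm.

Dissect three or four ovaries in cold PBS, remove the bursa and fix in 4% paraformaldehyde overnight at 4 °C. Wash, take through 30, 50 and 70% ethanol for 30 minutes each, then rock in 0.3% PTA in 70% ethanol for 24 to 48 hours. Rinse in PBS, embed in just-melted cocoa butter in a 4 mm straw and let it set. If dehydration is acceptable, embed in paraffin on a short cycle, trim to a pillar about 1 mm wide and glue it to a pin. To keep one fully wet, wedge it gently in a sealed pipette tip filled with 70% ethanol, accepting more risk of movement.

Wrap the mount in a few layers of reflective Mylar, since radiant heat from the source can blur and deform thin cell layers, and check rotation clearance. The size of the benefit is uncertain, so scan a spare wrapped, then unwrapped.

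Let the mount settle in the scanner for an hour, then run a quick overview. A faint centre means the others need longer staining, so check one before embedding them all. Start at 40 to 60 kV, 0.5 µm voxels and 2,000 to 3,000 projections over 360 degrees, with exposures filling an overnight run.

Afterwards, melt off any cocoa butter and section the same ovary in paraffin for H&E to confirm what you're seeing. If the flattened cells remain indistinct, try osmium staining and resin through your EM facility, or synchrotron phase contrast.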